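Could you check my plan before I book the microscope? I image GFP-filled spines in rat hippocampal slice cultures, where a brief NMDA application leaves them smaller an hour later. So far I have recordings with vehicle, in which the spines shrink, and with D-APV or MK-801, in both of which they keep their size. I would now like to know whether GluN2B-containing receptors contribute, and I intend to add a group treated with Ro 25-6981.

Go ahead with Ro 25-6981. It misleads when agonist binding drives shrinkage without ion flow, because it reduces current while leaving that signal intact. Your shrinkage is prevented by the pore blocker MK-801, so it probably requires ion flow, which makes this inhibitor a reasonable test.

Interleave drug and vehicle cultures, apply your usual NMDA pulse, and compare spine fluorescence relative to baseline at one hour, using donor animals as replicates. Less shrinkage would support a GluN2B contribution. If nothing changes, check how much current remains, since inhibition is only partial.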